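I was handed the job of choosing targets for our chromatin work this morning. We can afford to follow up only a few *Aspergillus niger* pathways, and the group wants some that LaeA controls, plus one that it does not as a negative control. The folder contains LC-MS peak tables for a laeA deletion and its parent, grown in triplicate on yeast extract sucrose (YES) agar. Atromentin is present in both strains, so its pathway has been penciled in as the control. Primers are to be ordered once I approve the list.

I cannot approve it from these tables. YES bypasses the LaeA requirement for atromentin, asperrubrol and JBIR86, for reasons nobody has established. On Czapek yeast autolysate (CYA) agar, all three need the regulator. Our proposed negative control could therefore be one of our best targets. I need a comparison on CYA first, and it should show nearly as many compounds.

For each liter I will weigh out 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar. I will inoculate triplicate plates with the parent, the deletion and a complemented strain. An independent deletion would also serve for confirmation, but a point mutant might retain products that a deletion loses.

The plates get seven days at 25 °C in the dark. Then I will cut three plugs per plate, extract with ethyl acetate, dichloromethane and methanol, evaporate, and redissolve in methanol for LC-MS.

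I must pick peaks from every strain, or I will miss compounds such as aspernigrin A that appear when LaeA is gone. I will also record culture pH, because weak acidification in the mutant could explain some changes. If pH differs, I will repeat the comparison with it controlled.

Next I will score each medium separately. The old YES tables will help reveal bypass and cover pyrophen. If there is instrument time, liquid nitrate minimal medium could reveal a large rise in BMS-192548, though I need agar for atromentin and JBIR86.

Targets will be pathways whose products change on CYA and recover with complementation. The control must be produced and unchanged on both agars, and even then I can vouch only for those conditions. Anything neither strain makes stays untested. Since the bypass is known from one lineage and one incubation time, our own plates will settle the list.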